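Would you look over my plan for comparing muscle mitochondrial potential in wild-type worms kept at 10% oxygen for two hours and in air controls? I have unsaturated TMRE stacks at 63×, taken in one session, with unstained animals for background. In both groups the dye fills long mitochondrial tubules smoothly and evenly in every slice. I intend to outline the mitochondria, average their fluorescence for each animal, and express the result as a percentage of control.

Your plan is suitable for these images. The concern after oxygen deprivation is that severe, prolonged exposure creates protein aggregates in mitochondria. TMRE shows them as bright dots, which can prop up the average and must then be removed and tallied separately. You describe smooth, evenly filled tubules throughout both groups, at a magnification that would reveal those dots. There is therefore nothing to exclude.

Take one background value from the unstained animals and subtract it throughout. Outline muscle mitochondria in single, well-focused planes, using the same generous criterion for everyone so that weakly stained tubules stay in. Average those pixels for each worm, divide by the mean of the air controls, and multiply by 100. Compare the groups with animals as your observations, and give a confidence interval.

As with any TMRE assay, confirm that FCCP removes the signal under your loading conditions. You can then interpret reduced fluorescence as reduced potential, and similar fluorescence as no detectable change.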